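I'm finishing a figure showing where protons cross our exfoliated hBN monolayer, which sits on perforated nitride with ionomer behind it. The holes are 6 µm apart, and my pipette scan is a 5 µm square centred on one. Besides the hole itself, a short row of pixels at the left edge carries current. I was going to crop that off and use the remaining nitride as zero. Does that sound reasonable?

Trace that row before cropping it. It could be a wrinkle carrying protons under the hBN to the next hole, probably through trapped water. Take atomic force microscopy height and adhesion maps of the coated sample, including neighbouring holes, and overlay your currents. If the row follows a ridge to any hole, keep it as likely transport. Otherwise, investigate leakage or damage. Evidence for such channels is still sparse, so the overlay matters. Either way, take your zero only from flat supported crystal away from wrinkles and rims.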